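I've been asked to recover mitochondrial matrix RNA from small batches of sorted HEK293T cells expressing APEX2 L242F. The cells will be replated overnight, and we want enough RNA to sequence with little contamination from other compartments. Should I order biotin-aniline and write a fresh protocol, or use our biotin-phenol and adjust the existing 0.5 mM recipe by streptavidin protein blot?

The second route lets one kind of molecule set the conditions for another. Different targets react differently, so the best conditions for a stand-in may serve the real target badly.

My stand-in would be protein. If I keep its customary 0.5 mM, I lose RNA that these batches can't spare. If I follow the blot, I'll favor 5 mM biotin-phenol, which looks strongest there but captures substantially more off-target RNA.

So I'll order biotin-aniline and use it at 5 mM. It raises RNA yield while staying specific, perhaps because its radicals are shorter-lived, and alone it is barely toxic. I'll load for 30 minutes at 37°C, pulse with 1 mM peroxide for 10 seconds, quench three times and extract immediately. I'll judge the result by RT-qPCR, comparing recovery of a mitochondrial transcript with that of nuclear XIST.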